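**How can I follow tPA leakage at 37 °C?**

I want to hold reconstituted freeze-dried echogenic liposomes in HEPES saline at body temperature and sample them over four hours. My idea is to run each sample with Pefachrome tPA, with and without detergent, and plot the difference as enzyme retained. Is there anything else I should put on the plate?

**Best answer:** Add PAI-1. Retained tPA can cleave Pefachrome without being released, so your plot could show it as already lost.

At each time, read intact and Triton-lysed aliquots with and without a twofold molar excess of PAI-1. Activity that survives in intact samples but largely vanishes in lysed ones is shielded enzyme. Because labs get differing results, verify that lysis adds little once you allow for Triton's effect on free tPA. Then plot 100 × inhibited/uninhibited intact activity, show the equivalent lysed ratio as background, and follow the decline.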